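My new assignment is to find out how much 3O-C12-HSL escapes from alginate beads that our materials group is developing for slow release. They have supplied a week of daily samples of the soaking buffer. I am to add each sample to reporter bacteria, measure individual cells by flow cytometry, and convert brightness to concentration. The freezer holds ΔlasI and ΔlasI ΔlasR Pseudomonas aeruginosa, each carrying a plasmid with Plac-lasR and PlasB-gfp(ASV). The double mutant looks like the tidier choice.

Brightness appears when released signal activates LasR, but Plac-lasR may supply no detectable activity in this species, making good beads look empty. I will choose ΔlasI, which keeps chromosomal lasR. Experience elsewhere is mixed, so I will check both strains with solvent and 1 µM signal for six hours.

GFP(ASV) can take about six hours to halve, so every sample gets uninduced cells and at least six hours of exposure. My log-spaced standards will span 1 nM to 10 µM or beyond, until they plateau, with extra points around the midpoint.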